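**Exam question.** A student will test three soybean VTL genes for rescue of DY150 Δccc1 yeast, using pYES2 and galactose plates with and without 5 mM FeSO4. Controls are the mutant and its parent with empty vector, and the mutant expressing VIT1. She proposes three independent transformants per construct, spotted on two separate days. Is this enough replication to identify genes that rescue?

**Model answer.** All her replicates come from one lineage, and repetition cannot reveal an effect that the lineage itself conceals. This matters when the host is poor at displaying the activity sought: BY4741 Δccc1 can show no rescue by VTLs that work in DY150.

Her mutant, however, is already in DY150, the recommended starting background, and her controls match it. She needs no second strain, and the replication is adequate. Separate transformants cover clonal variation, while separate days cover differences in plates and cultures. She should spot fivefold dilutions, confirm that the controls separate on iron, and count consistent growth above the empty-vector mutant as rescue.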